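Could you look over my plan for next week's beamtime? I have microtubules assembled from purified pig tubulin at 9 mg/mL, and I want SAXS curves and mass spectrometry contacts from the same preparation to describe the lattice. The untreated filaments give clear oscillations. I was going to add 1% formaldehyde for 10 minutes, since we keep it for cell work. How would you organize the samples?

Replace the formaldehyde first, because that dose can disorder filaments and aggregate tubulin within your 10 minutes. BS³ at 1-10 mM should preserve scattering for up to an hour. Begin with 1 mM, freshly made in amine-free buffer near pH 7.4, and stop after 30 minutes with 20 mM Tris, pH 8. For background, pellet an untreated aliquot and cross-link its supernatant identically. Subtract that signal and set aside its cross-links. Reject any condition that blurs your untreated oscillations or lifts low-angle intensity. Should formaldehyde prove essential, keep to 0.1% for 10-20 minutes.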